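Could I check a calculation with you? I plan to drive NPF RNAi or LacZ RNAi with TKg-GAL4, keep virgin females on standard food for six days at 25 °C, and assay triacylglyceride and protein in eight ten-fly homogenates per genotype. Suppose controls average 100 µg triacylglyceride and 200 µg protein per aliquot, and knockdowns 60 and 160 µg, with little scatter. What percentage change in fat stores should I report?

The two assays describe the same homogenate in different ways. If every ten-fly sample is ground in the same volume and you take equal aliquots, triacylglyceride per aliquot is proportional to fat per fly. Dividing by protein gives fat relative to lean material, which allows for differences in body size and homogenisation. The two percentages agree only when protein stays constant, and yours falls.

Working it through, controls have 100/200, or 0.50 µg triacylglyceride per µg protein, and knockdowns have 60/160, or 0.375. The knockdown ratio is 75% of the control, so that is a 25% decrease. Per aliquot, triacylglyceride goes from 100 to 60 µg, a 40% decrease, while protein drops by 20%. These fit together, since 0.60 divided by 0.80 is 0.75. A fly that was simply a fifth smaller would give 80 µg, so at 60 µg yours are leaner than their lower protein alone would predict.

I did wonder about the hairpin silencing other genes and affecting something like starvation survival. That would bear on whether NPF causes the phenotype, but you are measuring fed flies and asking how large the difference is. The percentages are the same whichever transcript is responsible.

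I would therefore write: "Triacylglyceride normalised to protein was 25% lower in NPF RNAi females than in LacZ RNAi controls (0.375 versus 0.50 µg/µg); per fly, triacylglyceride was 40% lower and protein was 20% lower." Calculate the ratio separately for each homogenate, and use the eight homogenates per genotype as your replicates for the confidence interval. Keep the denominator attached to each figure, so that readers can see that 25% describes body composition and 40% describes the amount of fat each fly carries.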